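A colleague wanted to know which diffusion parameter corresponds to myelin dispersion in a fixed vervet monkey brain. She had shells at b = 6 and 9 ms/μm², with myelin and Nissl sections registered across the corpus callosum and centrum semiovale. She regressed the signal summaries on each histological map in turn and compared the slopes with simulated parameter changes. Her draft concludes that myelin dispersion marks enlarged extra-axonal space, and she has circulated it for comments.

Slopes like these arise when a sample runs from coherent, heavily myelinated tracts into dispersed regions with less myelin. The dispersion slope then contains a density effect. Both effects lower anisotropy, so the verdict turns on a small shift in the spherical mean, which density supplies. Extra-axonal space can win with near certainty for that reason alone. The conclusion should wait for a joint regression.

She should first tabulate area fraction and structure tensor dispersion for each stain and examine how they correlate. With the l=0 and l=2 invariants of both shells as Y, she should fit Y = Xβ using an intercept and all four centred metrics at once. This is the essential repair. Each slope, multiplied by its metric's 0.1th to 99.9th percentile span, becomes Δy, and a voxel bootstrap provides its covariance C.

For the comparison, she needs about 20,000 parameter sets drawn from fixed-tissue priors. She should perturb each parameter, offsetting any fraction against another, and learn how the derivative's mean μ and covariance Σ depend on baseline signal. At her fitted intercept, each candidate is scored by Δy ~ N(aμ, a²Σ + C), integrated over change size a in both directions. The scores are then normalised.

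Her existing fits become a useful check, since a switch of winner reveals shared variance. If the adjusted effect is pure orientation dispersion, both mean terms should be near zero. She should also plot measured and predicted patterns and give their chi-squared distance, marking poor matches as unexplained however high they score. Nissl dispersion should not stand in for myelin dispersion.

Support for this procedure is still narrow, so a switch is not guaranteed. The revision should acknowledge that only single parameters or fraction swaps were tested, and that unmyelinated axons went unmeasured.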